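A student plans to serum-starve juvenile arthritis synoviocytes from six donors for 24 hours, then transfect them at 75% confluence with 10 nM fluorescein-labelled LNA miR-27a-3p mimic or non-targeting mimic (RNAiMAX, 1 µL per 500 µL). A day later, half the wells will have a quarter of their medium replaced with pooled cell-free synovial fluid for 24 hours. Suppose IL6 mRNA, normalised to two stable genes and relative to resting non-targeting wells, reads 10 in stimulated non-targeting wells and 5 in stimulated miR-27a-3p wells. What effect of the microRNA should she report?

The comparison that matters is between the two stimulated groups, which share the same starvation, lipid, RNA dose and fluid pool. Both values use the same calibrator, so dividing 5 by 10 cancels it.

One concern is that lipid and synthetic RNA could themselves induce inflammatory genes or leave starved cells less responsive. To explain a twofold gap, though, that disturbance would have to differ substantially between the two mimics, and the non-targeting wells receive the same treatment. The doses, 10 nM RNA and 1 µL of RNAiMAX per 500 µL, are modest, and the tenfold induction shows that the transfected controls still respond well. Transfection might shift the absolute levels, but it is unlikely to create this difference. Sequence-specific toxicity is possible, although two stable reference genes correct for simple cell loss, and similar reference Cq values and morphology would make it a remote explanation.

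The other question is whether the mimic lowers IL6 generally or specifically weakens its induction. Her resting miR-27a-3p wells will answer that. If they read about 1, induction has fallen from tenfold to fivefold. If they read about 0.5, induction is still tenfold and expression is halved in both states. Either way, the stimulated cells contain half as much IL6 mRNA.

She should report that the miR-27a-3p mimic lowered IL6 mRNA by about 50% in synovial-fluid-stimulated synoviocytes compared with the non-targeting mimic, a ratio of 0.5 or roughly one cycle, with the interval calculated from the six paired donors. She should show the resting mimic value alongside it before describing any change in fold induction. The finding concerns added microRNA and IL6 transcript levels, and it leaves direct targeting and protein secretion untested.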